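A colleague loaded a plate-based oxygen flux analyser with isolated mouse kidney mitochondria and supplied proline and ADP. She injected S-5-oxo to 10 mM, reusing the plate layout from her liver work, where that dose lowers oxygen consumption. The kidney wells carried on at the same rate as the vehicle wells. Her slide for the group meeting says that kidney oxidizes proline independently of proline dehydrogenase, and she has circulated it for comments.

The slide's conclusion does not follow. S-5-oxo is tissue dependent: this dose can inhibit liver mitochondria while sparing kidney respiration that still runs through proline dehydrogenase. Success in liver therefore cannot validate it for kidney.

Repeat the plate with tetrahydro-2-furoic acid (THFA), which inhibits in both tissues. Give every well 5 mM proline and 2 mM ADP without other substrates, then inject vehicle or THFA to 2, 5 or 10 mM. Include liver wells, as the tissue contrast has had little independent testing. If THFA progressively suppresses kidney respiration, withdraw the claim.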